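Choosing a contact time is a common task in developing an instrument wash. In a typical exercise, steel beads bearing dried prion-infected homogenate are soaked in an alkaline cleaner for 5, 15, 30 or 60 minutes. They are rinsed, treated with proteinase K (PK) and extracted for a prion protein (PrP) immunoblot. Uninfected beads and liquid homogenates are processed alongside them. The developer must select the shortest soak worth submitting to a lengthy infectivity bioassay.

The endpoint should be the disappearance of all PK-resistant PrP, at whatever height it runs. In liquid, resistant PrP moves down by 6–8 kDa on digestion. On steel, it may lose intensity while staying level with the undigested bands. An endpoint based on the shifted core alone can thus select a soak that is far too short.

Validate the blot before reading the time course. Both kinds of bead need a clear PrP signal when PK is omitted. Digestion must erase that signal from uninfected beads and uninfected liquid, and must produce the familiar smaller core in infected liquid. These controls allow persistence on infected beads to be read as resistance.

Next, using a core-directed antibody, examine roughly 19–35 kDa at every time point, alongside water and sodium hydroxide references. Reject any soak that leaves bands, including unshifted ones. Choose the earliest time that is blank and is followed only by blanks.

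Unshifted survival is documented for just one strain and steel type, so check the water reference for the local pattern. The selected time remains provisional until the bioassay is complete.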